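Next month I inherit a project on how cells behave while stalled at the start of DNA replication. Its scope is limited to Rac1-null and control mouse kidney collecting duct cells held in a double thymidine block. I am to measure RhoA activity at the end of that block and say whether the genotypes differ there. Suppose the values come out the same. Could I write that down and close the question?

I should think about what a normal value can mean in this line. These knockouts have control-like RhoA activity in asynchronous culture and at G1/S, but higher activity than controls after G2 arrest with RO-3306. Someone investigating their division defect would therefore go wrong by excluding RhoA without a G2 sample.

My question, though, concerns only the thymidine arrest. I will be sampling exactly the state I want to describe, and the rise is absent in that state. Nothing in an RO-3306 dish could alter the answer, whatever causes the difference under that drug. The straightforward design is right.

I will begin by seeding both genotypes sparsely enough that they reach a similar, subconfluent density at harvest. Both will receive 2 mM thymidine for 18 hours, followed by thorough washing and 9 hours in normal medium, then 2 mM thymidine for a final 18 hours.

At the 45-hour mark, I will chill and lyse them without releasing the block. A matched well of each will go for DNA content analysis, so I can show that both were held at G1/S.

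Next I will clarify the lysates, match their protein concentrations and run them together in the G-LISA. A blank and an active RhoA standard will show that the assay is working, and a blot will show whether total RhoA is comparable.

I will do this with at least three independent cultures and give the knockout-to-control ratio with its uncertainty, so readers can see how closely the two agree.

If the values match, the reading stands. I will write that Rac1 loss does not detectably change RhoA activity during a double thymidine arrest, and close the question.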